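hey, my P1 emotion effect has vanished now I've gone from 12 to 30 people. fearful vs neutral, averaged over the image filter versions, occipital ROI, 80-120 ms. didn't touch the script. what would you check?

My best bet is that the effect at 12 was chance or an overestimate, since P1 emotion effects are small and inconsistent.

First, plot each person's fearful minus neutral difference in testing order, and rerun the original 12. If their result has changed, look for altered files or software. If one or two people drove it, it was fragile.

Then compare the two batches' waveforms. A shifted P1 in the new 18 suggests changed monitor or trigger timing, so measure the delay with a photodiode and correct it. Also check trigger codes, channel order and trial counts.

Averaging over filters could dilute a low spatial frequency effect, so test emotion by filter, labelled exploratory unless planned. Plot each filter by channel first, as small, central high-pass faces can go negative at O1, Oz and O2 or peak outside your window, though labs differ. If yours do, remeasure all conditions at PO7 and PO8, with a window covering every positive peak. If everything's clean, report all 30 with a confidence interval.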